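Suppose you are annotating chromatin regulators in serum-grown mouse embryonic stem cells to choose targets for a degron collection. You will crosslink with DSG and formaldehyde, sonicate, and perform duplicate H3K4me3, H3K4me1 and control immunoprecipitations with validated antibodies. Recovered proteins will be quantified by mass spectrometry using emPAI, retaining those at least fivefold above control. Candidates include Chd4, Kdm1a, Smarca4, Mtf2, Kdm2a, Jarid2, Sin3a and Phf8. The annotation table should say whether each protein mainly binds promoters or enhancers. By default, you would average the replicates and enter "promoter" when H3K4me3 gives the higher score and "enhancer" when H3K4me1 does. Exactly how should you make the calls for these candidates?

The experiment measures how much of a protein is recovered with chromatin carrying each mark, whereas the table asks where that protein binds. The default rule works only if one reliably indicates the other. Validated antibodies and the fivefold filter largely address nonspecific recovery. Although emPAI is coarse, comparing a protein with itself cancels much of its sequence bias, and normalization could reduce differences in immunoprecipitation yield.

The marks themselves pose a harder problem. H3K4me3 is concentrated at promoters, but H3K4me1 occurs both at enhancers and around promoters, including the bivalent CpG island promoters common in serum-grown stem cells. Sonicated fragments can span several nucleosomes, and double crosslinking can also capture contacts between promoters and enhancers. A higher H3K4me1 score therefore need not mean enhancer binding.

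This matters for the listed candidates. Phf8, Kdm2a and Sin3a should favour promoters, while Chd4, Kdm1a and Smarca4 have substantial enhancer occupancy alongside promoter binding. Mtf2 and Jarid2, however, are PRC2 subunits concentrated at Polycomb-repressed CpG island promoters, where H3K4me3 is modest and H3K4me1 can be appreciable. Both could reproducibly score as enhancer proteins, and neither averaging nor a stricter ratio would repair that. Genomic position resolves the ambiguity, and these well-studied proteins should have public ChIP-seq data in mouse embryonic stem cells, although matching culture conditions for all eight is an assumption.

The default thus carries a real risk of systematic mislabelling, especially for Mtf2 and Jarid2. Record the averaged mass spectrometry ratio as mark preference only, and make the location calls from ChIP-seq. Enter "promoter" when most background-corrected peak signal lies within 2 kb of a transcription start site, "enhancer" when most lies at distal H3K4me1 regions outside promoter-associated Polycomb domains, and "mixed" otherwise. Where suitable data are missing, enter Mtf2 and Jarid2 as "promoter (Polycomb, from prior knowledge)" and mark any other ratio-based call as provisional.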